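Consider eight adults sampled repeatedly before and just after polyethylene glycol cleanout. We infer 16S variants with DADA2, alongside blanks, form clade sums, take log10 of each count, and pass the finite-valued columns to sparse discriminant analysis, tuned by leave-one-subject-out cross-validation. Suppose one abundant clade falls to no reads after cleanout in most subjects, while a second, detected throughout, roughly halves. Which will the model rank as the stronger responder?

Follow each clade through your preprocessing before thinking about the classifier. The first goes from many reads to zero, and log10 of zero is negative infinity. Because you keep only finite-valued columns, a single zero in any sample removes that whole clade. The second is detected throughout, so it stays, with a shift of about 0.3 log units.

Often the choice of transformation only changes the weights a little. Here, the logarithm and the filter together decide which clades are eligible, and they exclude precisely those that respond by disappearing. The loss does not cancel between time points, since the zeros are concentrated after cleanout. Leave-one-subject-out validation cannot reveal it, because the column is gone before fitting, and the model may still classify well using the survivors. The vanished reads could survive diluted within a broader parent clade, but the responding clade itself would have no coefficient.

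The before and after samples may also differ in sequencing depth, which you have not normalised. A twofold difference is quite plausible and would be enough to mimic the second clade's halving. It would be unlikely to take an abundant clade to zero unless those libraries had nearly failed, which you can check from their totals and the blanks.

As written, the model will rank the second clade higher, if it selects it at all, and the first will never be ranked, despite showing the much stronger response. Keep the zeros by using a pseudocount with depth normalisation, or a variance-stabilising transformation that accepts zeros, and check that the ranking is not sensitive to that choice. Then refit and inspect the dropped columns. The first clade should emerge as the stronger responder, described as falling below detection rather than being eliminated.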